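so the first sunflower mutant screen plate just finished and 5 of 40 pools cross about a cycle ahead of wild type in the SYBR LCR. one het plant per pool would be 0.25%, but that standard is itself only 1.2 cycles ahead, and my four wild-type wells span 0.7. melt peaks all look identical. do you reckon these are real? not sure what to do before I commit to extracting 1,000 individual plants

Some could be real, but this plate can't tell you, so hold off on the extractions. A one-cycle lead fits one het plant, yet it is barely outside your wild-type spread, and 40 pools will throw up more extremes than four controls. Identical melts don't help, since correct ligation and background give essentially the same product.

I'd rerun the five pools and five negative pools in quadruplicate, with eight wild-type wells, eight 0.25% standards and a few no-template wells, all scattered across the plate. Measure the same DNAs with the wild-type allele reaction or a single-copy qPCR too. That separates the main possibilities:

- Ordinary well scatter or position effects are likeliest, and the lead will vanish on repeating.
- Unequal DNA input gives a repeatable lead that disappears once you subtract the reference Cq. Twice the template can explain a whole cycle, so match inputs.
- A real mutant stays near the 0.25% standard after that correction. Confirm it from a fresh aliquot or extraction to exclude carryover.

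It's also worth checking how many hits you expected. If this is an EMS population and you're testing one particular base, five in 8,000 plants is far too many, whereas a natural or introgressed allele could be that common.

If the standard still overlaps wild type, cut the fluorescence read hold to the shortest your cycler reads reliably and see whether the gap widens. False ligation probably continues during that hold, even above the probes' melting temperatures. Then look at the no-template wells. If they cross near wild type, the background is template-independent, so try halving the probes or preamplifying the locus with a proofreading polymerase. If they're much later, it's misligation, so raise the ligation temperature by 1 to 2°C or use less ligase. Failing that, shorten one probe on each strand so it melts 3 to 4°C below its neighbour and binds less during the read. Then rescreen all 40, as this plate could also have missed positives.

For pools that hold up or stay ambiguous, make ten subpools of 20 plants from equal leaf punches. A het is then 2.5% and should stand well clear. Extract individuals only from the positive subpool and confirm by Sanger sequencing, which makes 30 extractions per hit instead of 200.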